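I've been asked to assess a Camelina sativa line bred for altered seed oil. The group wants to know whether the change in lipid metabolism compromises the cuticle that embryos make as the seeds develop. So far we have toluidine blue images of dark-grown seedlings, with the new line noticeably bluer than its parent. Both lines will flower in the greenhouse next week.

I should stain embryos taken from the pods once they are fully expanded and before they dry. The blue seedlings cannot tell me when the barrier failed. In Arabidopsis, a mutant can exclude dye as an embryo and still leak after germination, perhaps because rapid growth overstretches a weak cuticle. The same could be happening here.

My biggest job is getting the age right. Normal Arabidopsis embryos only start keeping dye out near mid torpedo, well after their cuticle appears complete. I can't assume that the timing or recipe transfers to camelina, so the parent line must establish both.

1. I'll date flowers as they open and stain parental embryos at successive ages, looking for a fully expanded, undried stage that largely excludes dye.
2. I'll harvest both lines together at that age and compare their development. If the oil line lags, I'll let it reach the same stage before judging it.
3. I'll ease embryos out with fine forceps under the microscope, throw away damaged ones, and put the others in baskets so that I needn't touch them again.
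4. My starting conditions will be one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, followed by five generous tap-water rinses. Lacking a known leaky camelina line, I'll scratch a few spare embryos to check that uptake is visible.
5. I'll photograph dyed and undyed samples of each line, noting how many stain and how widely. Misshapen embryos get their own tally. I need plenty, since a defect may spare half or more.

If the parent turns blue, I'll sort out staging and forceps damage before interpreting anything. With a pale parent, blue embryos in the oil line would support a defect arising during seed development. Pale embryos in both would suggest that the leak develops later. Either answer applies only to this hydrophilic dye.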